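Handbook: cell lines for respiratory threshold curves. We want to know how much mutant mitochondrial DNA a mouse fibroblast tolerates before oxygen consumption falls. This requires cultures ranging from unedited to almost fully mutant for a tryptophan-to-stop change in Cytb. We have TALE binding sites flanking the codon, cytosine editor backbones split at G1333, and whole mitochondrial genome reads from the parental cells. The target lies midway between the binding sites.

1. Locate the editable cytosine and check that it follows a thymine. Cytb's coding sequence is on the light strand, so this tryptophan change edits the heavy strand.

2. Fuse G1333-C to the TALE recognizing the light strand, opposite the target, and G1333-N to the heavy-strand TALE. This is the critical choice. Arbitrary assignment can give weak editing, leaving the curve without its high-mutation end.

3. Build the reciprocal too, and sequence sorted cells after a week. The rule comes from limited work in one mouse line, so confirm it here.

4. Divide the mean cytosine-to-thymine frequency at non-target positions by the parental value. Stray mutations can accumulate alongside the intended one and distort the apparent threshold.

5. If that ratio is well above one, lower expression with a hammerhead ribozyme between the stop codon and polyadenylation signal, T2A linkage of the monomers, or both. Together they can reach background, but recheck target editing, which may fall.

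6. Bank cells after each round, allowing about four rounds to approach homoplasmy. Plot respiration against measured heteroplasmy.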